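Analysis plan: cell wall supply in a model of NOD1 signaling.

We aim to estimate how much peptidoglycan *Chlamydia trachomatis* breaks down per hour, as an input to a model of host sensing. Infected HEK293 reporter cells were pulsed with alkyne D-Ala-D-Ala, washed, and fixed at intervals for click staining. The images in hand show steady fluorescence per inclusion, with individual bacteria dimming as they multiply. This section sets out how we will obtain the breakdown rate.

The conventional analysis would fit a decay curve to these images, but that measures only net label retention. Free or precursor-bound probe can survive washing and keep entering the wall. Wall label follows dL/dt = I − kL, where I is incorporation and k is the turnover constant, so it can sit near I/k despite rapid breakdown. Our model input could be about tenfold too low, even after growth correction. We will therefore collect new data before modeling.

1. We will confirm that 125 µM MP265, a reversible MreB inhibitor, prevents labeling when added with the probe. Neither β-lactams nor D-cycloserine can substitute, since the former permit incorporation and the latter increases it.
2. Pulsed, washed cultures will receive MP265, vehicle, or excess unlabeled D-Ala-D-Ala. The last is only a comparison, because competition may barely reduce relabeling.
3. We will fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly.
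4. Extra wells will have MP265 removed at one hour and be fixed after 30 and 60 minutes in probe-free medium. Returning fluorescence will indicate a reservoir and active bacteria.
5. Background-subtracted integrated fluorescence per inclusion under MP265 will be fitted to L(t) = A·exp(−kt) + C, where A is the decaying signal and C is the plateau. The half-life is ln(2)/k.
6. We will exclude lysis and cell loss by counterstain and viability assay, and repeat with 75 µM A22, which is more toxic.

The model will use k, described as label loss during synthesis arrest, because inhibition might alter degradation. Recovery cannot separate stored probe from recycled label, so the fraction of degraded material reaching NOD1 will remain a separate unknown. We will use the existing images for the rate only if the vehicle and inhibitor curves agree.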